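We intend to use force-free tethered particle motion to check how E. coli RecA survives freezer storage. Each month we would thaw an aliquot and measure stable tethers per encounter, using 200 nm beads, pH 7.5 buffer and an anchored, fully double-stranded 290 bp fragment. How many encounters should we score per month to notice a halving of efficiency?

You are looking for a drop from a baseline set by a short, immobilised, wholly paired substrate. Substrates like that can leave the baseline near the floor, probably because they are hard to invade. Yours will give almost no exchange at pH 7.5 even with fresh RecA, so a flat monthly record could pass for stability while the protein decayed.

Fix the baseline first. Pair an anchored strand, fully complementary to the invader, with a shorter outgoing strand that leaves 35–40 nucleotides single-stranded at both ends, and gel-purify the hybrid. These tails give about 10–20% stable tethers, with around 1% without RecA. At 15%, scoring 400 encounters gives about 60 tethers, comfortably distinguishable from 30 on counting error alone. Start there, and use repeat chambers of the tailed target to gauge day-to-day scatter.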